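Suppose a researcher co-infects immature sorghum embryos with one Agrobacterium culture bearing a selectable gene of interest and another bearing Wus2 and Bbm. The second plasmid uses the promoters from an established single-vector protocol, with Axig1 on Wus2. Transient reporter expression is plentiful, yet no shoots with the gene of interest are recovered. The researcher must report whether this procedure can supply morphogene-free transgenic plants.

A hasty report would declare the two-culture procedure unworkable, when the likely fault is one replaceable promoter.

**1. What would that report overlook?**

Morphogene-free plants come from cells that take up the gene of interest and are prompted to regenerate by WUS from nearby cells. Axig1 gives enough expression for the producing cell itself, but apparently too little for those around it. Plentiful transient signal cannot show that this stimulation occurred.

**2. What would be a fair test?**

Repeat the infection with the strong PLTP promoter driving both Wus2 and Bbm. Combine trait and morphogene cultures at 9:1, each at OD550 0.7, and run each alone as a control. Co-cultivate for seven days, rest for seven, and mature under selection. Genotype the plants, expecting to discard some escapes and up to half of the trait-positive plants as morphogene carriers.

**3. What can the researcher claim meanwhile?**

Only that this vector failed under these conditions. The case against Axig1 rests on little direct evidence, and establishing it would require comparing vectors that differ solely in the Wus2 promoter.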